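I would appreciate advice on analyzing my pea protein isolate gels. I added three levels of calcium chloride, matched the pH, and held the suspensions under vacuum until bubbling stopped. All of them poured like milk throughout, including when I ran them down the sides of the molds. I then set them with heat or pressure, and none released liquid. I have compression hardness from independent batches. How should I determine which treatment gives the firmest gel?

The standard approach is to compare hardness directly, which can mislead when calcium gels a suspension early enough to trap air. Heat then enlarges the bubbles and pressure shrinks them, making heated gels seem weak. Your suspensions, however, stayed fluid throughout vacuum degassing with the calcium already present, so the air could escape.

Go ahead with the ordinary comparison. Fit hardness against calcium level, setting process and their interaction, using independent batches as replicates. Report means and pairwise differences with confidence intervals, and rank the treatments by firmness.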